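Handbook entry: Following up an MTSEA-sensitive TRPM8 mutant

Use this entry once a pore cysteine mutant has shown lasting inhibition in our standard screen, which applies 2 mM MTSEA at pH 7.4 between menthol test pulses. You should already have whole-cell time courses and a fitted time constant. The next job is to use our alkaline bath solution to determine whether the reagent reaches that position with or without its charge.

1. Run two widely spaced total concentrations, 2 and 0.1 mM, at both pH 7.4 and pH 9.5. Changing pH alone can mislead because the screening dose may nearly saturate modification. A tenfold loss of active reagent can then slow it only about twofold, making the correct species look unimportant. Dilution at constant pH reveals this without altering the chemistry.

2. Set the alkaline 2 mM exposure provisionally to eight to ten screening time constants. This covers four to five time constants after twofold slowing. Do not shorten it on account of extra thiolate, since faster chemistry helps little if the cysteine is slow to become exposed. Allow longer for dilute solutions, and extend any run that has not leveled off.

3. Alternate reagent and buffer sweeps, test after washout, and add cysteine to the internal solution. These measures deal with rundown, reversible block and reagent crossing the membrane, respectively.

4. Read the pH after adding MTSEA, then calculate the charged share as 1/(1 + 10^(pH − 8.5)). The rest is neutral. Accuracy matters because the charged share drops tenfold from pH 7.4 to 9.5, but thirtyfold by 10.0.

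5. Graph the time constant against inverse concentration for each species, fitting τ = τmin + τmin × K/C. Let the intercept vary, because forcing it to zero assumes away the floor, τmin. Slope divided by intercept gives K, the half-maximal concentration, which need not be a binding constant.

6. Choose the species for which all conditions follow one ascending line in the right order. A good correlation alone may reflect just the most dilute point. If neither works, check cysteine ionization, hydrolysis and the effect of pH on gating.

7. Log K and τmin afresh for every mutant, using bimolecular scaling if the intercept is negligible. Evidence for saturation is sparse, and a floor does not prove a conformational step.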